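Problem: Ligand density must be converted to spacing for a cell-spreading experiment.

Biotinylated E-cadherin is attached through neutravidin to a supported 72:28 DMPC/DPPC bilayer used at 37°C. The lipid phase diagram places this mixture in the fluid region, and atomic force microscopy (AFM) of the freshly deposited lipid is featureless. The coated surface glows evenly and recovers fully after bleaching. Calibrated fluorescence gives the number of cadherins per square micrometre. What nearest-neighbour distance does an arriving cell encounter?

Before calculating spacing, image the bilayer by AFM at 37°C before and about an hour after protein coupling. Also compare its diffusion with identically coated, fully fluid DMPC. A few degrees above melting, neutravidin binding can apparently induce gel nanodomains, which bare-lipid data, even fluorescence and full recovery all miss. Evidence for this is limited, so test your own surface.

New domains or reproducibly slower diffusion mean the cadherin may be unevenly distributed, so report only its average density, ρ. If neither appears, estimate mean nearest-neighbour distance as 0.5/√ρ, assuming random placement.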